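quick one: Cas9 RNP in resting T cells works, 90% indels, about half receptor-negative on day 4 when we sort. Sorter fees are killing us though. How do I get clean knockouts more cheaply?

Wait a few more days, then replace the sort with magnetic depletion of the receptor-positive cells. With 90% indels, many of your day 4 positives are probably knockouts still carrying old protein, which resting T cells don't dilute by dividing.

1. Keep the cells in about 5 ng/mL IL-7 and stain on an analyzer at days 4, 7 and 10, alongside cells given a control guide. If negatives reach 85 to 90%, you can use the bulk population for many assays.

2. Meanwhile, check the frameshift fraction in your existing sequencing, using ICE or TIDE for Sanger traces. In-frame indels can preserve the receptor, so a low fraction, or staining that plateaus near half, calls for a better guide. Two or three guides close together in an early shared coding exon usually give more complete loss.

3. Remove the remaining positives with a biotinylated antibody and anti-biotin or streptavidin beads, or your current PE antibody and anti-PE beads. This also leaves the knockouts unlabeled. Titrate the antibody, and use a depletion column such as an LD or two rounds on the magnet, because dim cells slip through.

4. On the first run, check purity and recovery by flow and sequence the negative fraction. Above 90% purity is a reasonable target with a bright antigen. Start with about twice the cells you calculate needing to cover losses.

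If the cells needn't stay resting, CD3/CD28 activation a couple of days after editing speeds protein loss, provided the receptor isn't needed for that response. If you must use them on day 4, beads still work, but you will discard many true knockouts, as you probably do now.

Keep the sorter for a dim receptor or experiments needing near-total purity, and deplete with beads first to shorten the booking. Put control cells through a mock depletion without the receptor antibody so that handling matches.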